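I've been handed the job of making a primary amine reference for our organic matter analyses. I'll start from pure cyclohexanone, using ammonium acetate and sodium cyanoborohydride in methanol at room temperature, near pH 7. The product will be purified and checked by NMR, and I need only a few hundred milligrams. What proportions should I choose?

The obvious worry is direct reduction to the alcohol, but cyanoborohydride attacks ketones slowly near neutral pH.

Reaching for a large excess gives me more pause, since forcing a step can lower its output. Yeast gene arrays, for instance, can expand less with two strong DNA nicks than with unequal ones. In river organic matter, raising ammonium/hydride from 10/2 to 50/10 per oxygen roughly halves the labeling signal, for reasons unknown.

That trap requires a dose beyond the substrate's useful range. Mine is one simple ketone, for which tenfold ammonium is established textbook practice. The excess favors imine formation and keeps the product from competing for the remaining ketone.

I'll therefore use 10 equivalents of ammonium acetate and about one of cyanoborohydride per ketone, stir for two days, quench in the hood because of hydrogen cyanide, and purify the amine normally.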